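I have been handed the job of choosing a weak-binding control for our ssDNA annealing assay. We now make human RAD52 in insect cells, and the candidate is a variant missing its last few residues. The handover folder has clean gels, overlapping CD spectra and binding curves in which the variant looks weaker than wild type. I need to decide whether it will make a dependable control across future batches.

I first need to know what makes it weak. RAD52 can form both open and closed rings, even in insect cells, and gels, intact mass and CD cannot tell them apart. Closed rings can have about a tenth of the ssDNA affinity and gain nothing from RPA. Trimming the C terminus can enrich them, so this control might depend on which fractions we pool. Findings vary among labs, with closed rings sometimes the only form, so I must examine our own material.

I will put both proteins over a high-resolution cation exchanger in 25 mM HEPES pH 7.0 plus reductant, eluting from 0.2 to 0.6 M NaCl. I expect open rings first, but tags and deletions move peaks, so I need EM class averages. Mass photometry cannot settle the assignment.

Only if both forms are there will I fit two Gaussians to the absorbance trace. From heights A and widths σ, I will record the open fraction, f = A₁σ₁/(A₁σ₁ + A₂σ₂), as a property in its own right.

To collect them, I will pause the gradient for five column volumes where the first peak emerges, near 0.28 M for untagged wild type, then continue. I will gel-filter the pools individually and rerun stored samples to check stability.

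Next I will repeat the binding curves with matching forms, preferably open, at equal ring concentrations. That means dividing subunit concentration by ten for open rings and eleven for closed, although these values become nominal on dilution.

For annealing, I need magnesium and strands near 70 nucleotides, since 40-mers miss RPA stimulation. I will start with 0.3 nM strands, with and without about 0.3 nM RPA, and titrate from below one ring per strand because excess RAD52 inhibits.

If the open pools behave alike, the variant probably affects ring opening and makes a fragile control. If its open rings remain defective, I will confirm that by direct binding before adopting it.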